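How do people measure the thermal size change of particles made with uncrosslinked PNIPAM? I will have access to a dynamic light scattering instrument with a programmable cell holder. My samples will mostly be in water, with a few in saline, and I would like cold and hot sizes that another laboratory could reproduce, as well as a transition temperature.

The usual first attempt is a staircase of small steps with generous holds. That assumes one size per temperature, whereas these particles end up larger in water the more slowly they cross the transition. With magnetite-loaded blends, a diameter that would roughly halve can barely move. Waiting longer at the top is unlikely to bring the two results together.

Take a reading at 25 °C, send the holder straight to 60 °C, and take another. For water, around 13 °C/min followed by 30 seconds of equilibration does the job. Return to 25 °C and verify that you recover the original distribution. Your hot size is specific to the rate, so publish the rate you reached. Hold concentration constant and say whether you used volume or intensity weighting.

In hot saline, free PNIPAM goes on aggregating for hours. Read those samples promptly at a set delay, compare their drift with a water control, and give both medium and delay.

Save the staircase for a separate transition run, at 1 °C intervals between 30 and 36 °C.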